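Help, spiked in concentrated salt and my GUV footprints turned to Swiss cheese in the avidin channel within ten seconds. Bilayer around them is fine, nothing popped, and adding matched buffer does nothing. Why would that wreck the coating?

Your coating is probably intact, and the holes are most likely water blisters between the GUV and the bilayer. Salt draws water out across the whole vesicle surface, including the footprint, where it arrives faster than it can drain through the narrow gap. It prises the membranes apart and pushes the avidin links aside unbroken, leaving dark spots in a bright network. This is known as hydraulic fracturing. Even links that look immobile after photobleaching give way, because stretching drives them far harder than diffusion does. The speed fits, and the lack of response to matched buffer argues against pipetting damage.

The quickest check is a confocal side view of the GUV's lipid label just after the spike:

- Domes over the dark spots confirm blisters. They may merge, drain or bud into the vesicle over the following minutes, when some links may also break.
- If the membrane looks flat, the blisters may be too shallow to resolve. Reflection interference microscopy will show them as brighter patches or fringes.
- If it is flat by interference too, salt may be clustering the avidin or rearranging charged lipids. Repeat with glucose at the same osmolarity, since blisters should still form while a salt-specific effect should disappear.

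To keep the footprints smooth, give the water time to escape:

- Raise the osmolarity in steps of roughly 10 to 20 mOsm a few minutes apart, or perfuse slowly. Predilute the salt, because a concentrated plume gives a much larger local shock than the final concentration suggests.
- If you only wanted higher ionic strength, exchange into saline matched to the GUV interior, counting about 2 mOsm per mM of NaCl.
- If you need a fast shock, keep it small. Changing the amount of biotin lipid mainly changes the pattern, with sparse links giving larger, widespread holes and crowded links giving smaller ones near the edge.

Before discarding this sample, image it occasionally for 15 to 30 minutes, then ease it back to the starting osmolarity to see whether the holes close. Next time, start recording before the addition and keep the chamber covered, since evaporation also deflates vesicles.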